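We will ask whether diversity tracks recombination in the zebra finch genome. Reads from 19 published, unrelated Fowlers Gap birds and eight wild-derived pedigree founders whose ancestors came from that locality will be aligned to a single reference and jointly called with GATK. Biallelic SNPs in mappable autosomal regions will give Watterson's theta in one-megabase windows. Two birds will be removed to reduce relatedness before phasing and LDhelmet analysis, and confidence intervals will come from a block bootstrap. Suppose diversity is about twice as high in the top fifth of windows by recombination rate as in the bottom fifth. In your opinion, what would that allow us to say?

I picture a stretch of chromosome passing through generations of finches. Where crossovers are rare, it shares the fate of its selected neighbours and loses variation. Where they are common, it escapes. Would it have had a different history in the two sets of birds? Both trace to one locality in a mobile, abundant species. A few captive generations could add drift and relatedness, but related birds are being trimmed, and mild structure would shift estimates broadly across the genome. Producing a twofold contrast would take strong differentiation concentrated in particular windows, which seems unlikely.

I take more seriously that LDhelmet reads this same history. It estimates the product of recombination rate and local effective population size, while theta reflects mutation rate times that same size. A stretch with shallow ancestry therefore scores low on both. Could that create the whole pattern? It could if the recombination estimates differed only about twofold too. But zebra finch macrochromosomes have vast interiors with little crossing over, while their ends and the small chromosomes recombine far more, by roughly an order of magnitude or beyond. A twofold change in effective size could exaggerate that contrast and reorder similar windows, but would rarely exchange the top and bottom fifths. Comparing rho divided by theta, or pedigree crossover rates, would be an easy confirmation.

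I also wonder whether the stretch simply mutates differently where recombination is high, since such regions are rich in GC and CpG sites and undergo biased gene conversion. That could contribute to the difference, but it affects the explanation and leaves the association intact.

I would say that diversity does track recombination at the megabase scale in this population, with about twice as much in the highest fifth as in the lowest. That is consistent with linked selection removing variation where recombination is low. It does not distinguish background selection from sweeps, and assigning the whole difference to selection would require accounting for base composition and mutation rate, for example through outgroup divergence.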